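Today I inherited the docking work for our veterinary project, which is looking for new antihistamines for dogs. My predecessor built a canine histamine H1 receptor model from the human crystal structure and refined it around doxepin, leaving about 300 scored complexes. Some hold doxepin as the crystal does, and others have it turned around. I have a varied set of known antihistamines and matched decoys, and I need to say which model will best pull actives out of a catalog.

I could drop the turned poses, but doxepin leaves before screening, and those pockets might suit other families best. A crystal-like pose guarantees little. I will fingerprint the residue interactions of the best-scoring 25 or so, cluster by Jaccard distance starting at 0.6, and take every cluster's top scorer, singletons included. Then I will compare their early recovery of actives over decoys with the unrefined model's, keeping that if it wins. The evidence is thin and may not transfer to homology models, so I will confirm on antihistamines I have held back.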